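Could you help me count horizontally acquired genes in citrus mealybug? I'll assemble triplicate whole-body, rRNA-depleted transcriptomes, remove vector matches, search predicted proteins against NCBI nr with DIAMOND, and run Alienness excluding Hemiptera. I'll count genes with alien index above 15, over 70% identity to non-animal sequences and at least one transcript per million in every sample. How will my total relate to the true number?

The count depends on whose RNA survives each step. Homogenising whole citrus mealybugs also opens the bacteriome, which is packed with the symbiont Tremblaya and its own resident bacterium, Moranella. Ribosomal depletion retains their messenger RNA, much of which poly(A) selection would discard. Vector screening leaves it untouched.

DIAMOND will match these proteins almost perfectly to symbiont sequences in nr, giving many high alien indices. Excluding Hemiptera prevents self-matches, but establishes nothing about which genome encodes a transcript. Requiring expression in every sample removes sporadic contaminants, yet obligate symbionts occur in every insect, and one transcript per million is a low bar. Together they encode roughly five hundred proteins, against roughly a few dozen expected true transfers, so even a tenth passing would overwhelm the count.

The identity filter makes matters worse. Anciently transferred genes have diverged from their donors and often fall below 70% identity, whereas symbiont genes approach 100%. Alienness uses high identity to flag likely contamination, so this criterion selects the suspect category while discarding many real transfers. The expression cutoff may lose a few more, because bacteriome-specific transcripts are diluted by the whole body, but these losses cannot offset the additions.

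The total will therefore probably be a severalfold or greater overestimate, plausibly in the hundreds and consisting mostly of symbiont genes. Reads matching the Tremblaya and Moranella genomes should be removed first, and identity above 70% treated as a warning. Remaining candidates should be counted only when supported by gene trees and placed on mealybug genomic scaffolds beside insect genes, ideally with long reads spanning the junctions.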